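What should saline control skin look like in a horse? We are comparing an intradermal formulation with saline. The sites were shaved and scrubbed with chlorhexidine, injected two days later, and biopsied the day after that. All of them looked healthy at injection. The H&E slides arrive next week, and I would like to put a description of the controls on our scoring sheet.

Your slides will record the razor and scrub as well as the injection. That preparation can leave microscopic ulcers in horse skin three days later, despite a healthy appearance, so a textbook description of normal skin may mislead your scorer.

Write the expected background as "focal epidermal ulceration with mixed perivascular dermatitis." Expect mostly lymphocytes, with macrophages around vessels and under ulcers. Neutrophils vary and may spread diffusely through the deep dermis in more inflamed sections. Saline sites can also be slightly swollen.

Code the slides, then grade epidermis, papillary dermis and reticular dermis separately. If available, include untouched skin and skin that was prepared on the same schedule but never injected. Similar ulcers across all prepared sites point to preparation, and only an excess over that background counts against the formulation. However, equally ulcerated control and treated sites cannot establish epidermal safety, because the existing damage could hide an effect.

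Evidence on ulcer frequency and healing time is thin, so check both with pilot biopsies before your next experiment.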